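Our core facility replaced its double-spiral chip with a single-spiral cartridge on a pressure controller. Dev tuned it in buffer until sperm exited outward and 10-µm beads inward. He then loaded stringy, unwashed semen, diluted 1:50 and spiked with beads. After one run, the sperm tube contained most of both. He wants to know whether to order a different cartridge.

Dev should try recirculating first. Viscous semen can push large beads outward while leaving sperm focusing intact, possibly because gel survives dilution. One run therefore cannot condemn the cartridge. He should hold the tuned flow rate and reload only the outer fraction, for four passes initially, with enough liquid to stay above the dead volume. The first one or two mostly condition the fluid, and purification follows. This is unverified for his geometry, so he should count beads and sperm each round and watch for beads returning inward. If they never do, he should prewash or dilute further.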